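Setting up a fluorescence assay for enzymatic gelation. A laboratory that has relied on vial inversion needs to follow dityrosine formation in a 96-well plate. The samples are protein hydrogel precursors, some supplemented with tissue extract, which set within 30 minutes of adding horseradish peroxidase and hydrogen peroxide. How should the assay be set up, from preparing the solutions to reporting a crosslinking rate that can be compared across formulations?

Read the plate kinetically at about 315 nm excitation and 415 nm emission, starting the reaction with peroxide.

1. Prepare precursors in one buffer at pH 7.4, neutralizing extracts first. Dilute peroxide fresh.
2. Keep your established concentrations, or start with 10 U/mL HRP and 1.5 mM peroxide (final).
3. Dispense 90 µL of precursor with HRP into black wells in triplicate, reverse pipetting to avoid bubbles. Include no-peroxide controls for every formulation, extract alone at each concentration with both reagents, and a reference formulation.
4. Warm to 37 °C and take a top-read baseline. Fix the gain so that a previously gelled, bright sample reaches about 70% of full scale.
5. Add 10 µL of tenfold peroxide by multichannel, mix quickly and read every 30 seconds for an hour, or until the plateau. Run fast formulations one column at a time.
6. Subtract the matching no-peroxide trace and fit the early linear rise. Check the extract-only wells too, since the reaction can lower their background early on, which no-peroxide controls miss. If they dip, zero them at their minimum and report the drop separately. Blends may dip differently, so treat differences as unresolved if adding that drop back changes your conclusion.

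Report that slope relative to the reference, plus time to half-maximal signal, as mean and SD from three independent preparations. Extracts can absorb light and lower the slope, so half-time is the safer comparison, although it also shortens if peroxide runs out early, and a dip can distort both.

Run vial inversion alongside once, since fluorescence tracks bond formation rather than gel point. If you need stiffness too, add rheometry.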